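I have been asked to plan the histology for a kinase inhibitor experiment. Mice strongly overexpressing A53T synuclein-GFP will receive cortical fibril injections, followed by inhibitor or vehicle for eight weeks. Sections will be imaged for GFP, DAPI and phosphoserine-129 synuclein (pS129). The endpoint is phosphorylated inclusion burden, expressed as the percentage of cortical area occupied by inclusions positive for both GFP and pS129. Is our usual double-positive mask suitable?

These mice make me pause, because a small share of their GFP inclusions can be negative for pS129, often in cells with pyknotic nuclei. If I were estimating death among inclusion-bearing cells, a double-positive mask might remove some of the very cells I wanted. I would then compare counts with and without the pS129 requirement and examine the excluded objects.

Here, though, the endpoint is phosphorylated burden. An object without pS129 falls outside it by definition, whether it is a true aggregate, swallowed debris or a clump of GFP. Adding such objects would make the measurement answer a different question, and could blur an effect of the inhibitor on phosphorylation.

I'll fix the thresholds before unblinding, stain both groups together and sample matched cortical levels. For each mouse, I'll divide the double-positive inclusion area by the cortical area sampled and multiply by 100. I'll describe any difference as a change in phosphorylated inclusion burden. The usual mask is right for this job, and I will use it.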